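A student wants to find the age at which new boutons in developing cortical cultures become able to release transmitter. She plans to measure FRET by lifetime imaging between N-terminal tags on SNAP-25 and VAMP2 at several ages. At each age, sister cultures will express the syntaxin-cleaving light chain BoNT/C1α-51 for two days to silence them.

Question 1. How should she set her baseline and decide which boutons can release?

She should take zero from age-matched, donor-only boutons and test release separately, for example by stimulated dye unloading. In dissociated cortical neurons, silenced boutons remain about 12–16% bound, against 30–35% normally. Using them as a blank would erase nearly half of the usual signal.

Question 2. Does the first appearance of a FRET hotspot date the onset of release?

It does not. Hotspots persist with release blocked, so a bouton can have one and be unable to secrete. They do not prove two-protein complexes either, because three-SNARE complexes that escape cleavage would look the same.

Question 3. How should she handle the silenced cultures?

The remainder could vary with age, so at each age she should image treated, untreated and donor-only cultures, matching acceptor expression in the first two. Treated shafts should reach the donor-only level, and if untreated shafts are already low, she should confirm cleavage by immunostaining. She should then plot any bouton excess as toxin-resistant FRET and date the onset of release from the dye assay.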